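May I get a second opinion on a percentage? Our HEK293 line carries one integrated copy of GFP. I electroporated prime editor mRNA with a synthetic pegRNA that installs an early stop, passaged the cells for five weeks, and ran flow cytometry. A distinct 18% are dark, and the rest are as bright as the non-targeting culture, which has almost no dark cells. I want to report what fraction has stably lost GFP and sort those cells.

Marking down your 18% for targeting background would understate a sound result. That background arises while an editor is present, typically in the first days after transfection, when its nickase can lower reporter protein without changing the sequence or the mRNA level. Measurements made then need sequencing and a control pairing the same pegRNA with a nickase that has no reverse transcriptase.

You delivered RNA five weeks ago. The RNA and the editor made from it have long since decayed or been diluted away, so you can analyze the culture in the ordinary way.

Gate on live single cells, set the negative gate with cells that lack GFP, and subtract the dark fraction of the non-targeting culture. As that fraction is negligible, report that about 18% of cells have stably lost GFP. Then sort and expand them.

If you later want to say that a particular clone carries the exact stop, sequence its target site as usual, because an indel can also turn a cell dark.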